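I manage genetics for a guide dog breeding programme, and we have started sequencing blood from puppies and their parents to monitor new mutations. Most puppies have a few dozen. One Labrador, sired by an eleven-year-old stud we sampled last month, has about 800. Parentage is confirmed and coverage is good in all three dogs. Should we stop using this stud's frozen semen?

Most people would first resequence the puppy, but inherited variants would pass that test too. If a clone carrying a deletion has taken over a parent's blood, alleles that parent transmitted can appear brand new. Map the 800 calls instead. Should they crowd into one chromosome segment, check whether either parent has unusually few heterozygous sites there, plus occasional reads matching the puppy's alleles. If the stud does, his semen should reveal the missing variants. Exclude that segment and count again. An ordinary remainder gives you no mutation-rate reason to withdraw him.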